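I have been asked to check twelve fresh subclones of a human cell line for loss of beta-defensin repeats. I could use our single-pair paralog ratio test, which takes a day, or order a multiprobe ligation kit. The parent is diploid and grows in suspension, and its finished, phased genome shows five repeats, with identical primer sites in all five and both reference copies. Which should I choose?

I would be inferring loss from reduced amplification, so I should ask whether something could be present and fail to be copied. Methods that rely on recognition consistently overlook members that differ at the recognised spot. In an unsequenced donor, a primer-site variant can make five repeats read as a convincing four, and I would have to leave five open.

That requires a copy that differs under a primer, and this line has none. Fresh subclones inherit the parent's sites, and a new mutation in those few bases is a remote prospect. The kit would guard against variation that isn't there.

I'll use the ratio test, with the parent and our usual calibrators on the plate, and score a clean four as the loss of one repeat.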